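A band at half the expected mass appears when certain cross-linked protein complexes are run on a native gel, although they remain intact in solution. Possibly the cross-linker weakens a contact, and the run pulls it apart. Trusting the gel means throwing away a good preparation.

The wider point is that a method for separating things can sever more than intended, starting with the weakest links.

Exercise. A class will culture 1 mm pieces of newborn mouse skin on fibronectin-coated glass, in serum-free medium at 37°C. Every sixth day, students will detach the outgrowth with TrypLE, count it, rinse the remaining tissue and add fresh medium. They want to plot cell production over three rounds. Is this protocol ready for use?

Solution. Each round exposes a thin adsorbed layer to a detaching agent, and such layers can give way while bulkier material looks unharmed. The enzyme is our gel run, the coating our vulnerable contact, and the skin our good preparation. The curve could drop steeply, and students would wrongly infer that production had stopped.

Heart explants grown without serum can fail in this way after a single brief harvest, probably through removal of fibronectin. Changing the measurement rescues the protein complex, but here the surface itself must be renewed. Amend the protocol to include 30 minutes in 10 µg/mL fibronectin after each post-harvest rinse. Because skin on glass is only a suspected case, rehearse with and without this step. Better spreading and larger second harvests after recoating would support the suspicion.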